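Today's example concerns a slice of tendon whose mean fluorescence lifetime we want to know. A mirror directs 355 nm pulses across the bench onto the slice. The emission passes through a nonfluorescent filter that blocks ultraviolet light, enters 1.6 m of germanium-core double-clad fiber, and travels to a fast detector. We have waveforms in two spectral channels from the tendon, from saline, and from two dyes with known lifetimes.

You may remember that this type of fiber can contribute fluorescence of its own. That happens when it carries the ultraviolet pulses out as well as bringing the emission back. Light launched into the cladding then excites a burst mainly near the entrance, and the sample's light follows one round trip later, about 16 ns for this length. Averaging over both makes the lifetime too short, so in that arrangement we would exclude the burst by its arrival time.

Now follow the ultraviolet beam on our bench. It reaches the tendon through air, and whatever scatters toward the fiber is stopped by the filter. The germanium-doped glass receives essentially no ultraviolet light. There is no launch burst to remove, and the ordinary analysis is correct.

First, check that the detector stayed within its linear range and that the saline record is flat, as you would for any measurement.

Second, estimate the constant baseline from the points before the pulse and subtract it. A leftover offset would pull the average toward the middle of the record.

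Third, take the complete pulse, including its rise and five to seven lifetimes of decay. Cutting the tail would make the answer too small.

Fourth, calculate the mean arrival time, ΣtI(t)/ΣI(t), where I(t) is the corrected signal.

Fifth, do the same for one dye and subtract its known lifetime. What remains is t₀, the instrument's delay. Each channel needs its own value.

Sixth, subtract t₀ from the tendon's mean arrival time. You now have its intensity-weighted mean lifetime.

Finally, treat the second dye as an unknown and see whether you recover its accepted value. If you do, report the tendon result. The fiber here only has to be long enough to reach the detector.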